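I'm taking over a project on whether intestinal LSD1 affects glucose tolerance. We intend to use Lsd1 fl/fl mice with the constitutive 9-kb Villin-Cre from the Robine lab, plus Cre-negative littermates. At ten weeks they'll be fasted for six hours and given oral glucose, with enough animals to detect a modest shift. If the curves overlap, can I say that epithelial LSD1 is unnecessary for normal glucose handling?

The first objection to a null result is usually low power, but the cohort is sized for that. I'm less comfortable with inferring the state of every cell from the animal's genotype. If an intervention leaves a working minority, that minority may do the job for everyone, and the measured effect comes out too small.

I remember that heart researchers can't trust genotype alone either. Early after an infarct, mice carrying one reporter for the activation protein αSMA show no fluorescence in most activated fibroblasts, probably owing to a lag, so the sorted groups seem more alike than they should.

My missed cells would be crypts that never recombine. Their descendants could keep absorbing sugar and releasing hormones normally. Overlapping curves would then mean only that partial loss is tolerated, and I might write off a real requirement.

I can't treat one Villin-Cre as a substitute for another. The Robine line can leave 10-40% of epithelium LSD1-positive with no obvious illness, while complete deletion by JAX 021504 slows growth and causes diarrhea. Masking by intact patches is probable rather than proven, other labs have had mixed results, and for glucose I'm only suspecting it.

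So I'll bring in JAX 021504 and check before breeding the cohort. I'll stain Swiss rolls of all four segments from several knockouts, require almost no LSD1-positive crypts, and score the tested mice again at the end.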